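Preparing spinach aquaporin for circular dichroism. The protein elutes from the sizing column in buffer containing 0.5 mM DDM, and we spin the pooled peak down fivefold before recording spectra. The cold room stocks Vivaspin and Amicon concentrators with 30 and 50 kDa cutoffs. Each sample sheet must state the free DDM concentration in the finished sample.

1. Record the membrane material, cutoff and starting DDM concentration. These govern retention, which comparing the 70 kDa micelle with the cutoff cannot predict.
2. Choose a retention factor, cf. Use zero for 50 kDa polyethersulfone (Vivaspin), which passes dilute DDM. Use about 0.6 for 30 kDa polyethersulfone or either regenerated cellulose Amicon, where it accumulates.
3. Calculate final = initial × [1 + cf × (fold concentration − 1)]. Expect roughly 0.5 or 1.7 mM, respectively.
4. Spin and assay buffer alone, because these factors rest on limited evidence.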